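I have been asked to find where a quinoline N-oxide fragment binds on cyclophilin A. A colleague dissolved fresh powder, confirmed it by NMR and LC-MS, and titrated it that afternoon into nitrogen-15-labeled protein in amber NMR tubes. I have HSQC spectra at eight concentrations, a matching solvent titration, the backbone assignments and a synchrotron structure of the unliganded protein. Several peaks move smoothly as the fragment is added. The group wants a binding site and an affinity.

The essential step is to follow each assigned peak through the titration and subtract the solvent-only shifts, since everything else rests on those differences.

I can treat the ligand as supplied. Its identity would need another look in an irradiated crystal, where a quinoline N-oxide's oxygen can apparently migrate to carbon. These fresh samples were measured by NMR in amber tubes, and the synchrotron structure contained no fragment. The compound never met the beam, so I have no oxygen density to locate or alternative isomer to refine.

I will combine the shifts as Δδ = √[ΔδH² + (0.14 × ΔδN)²] and mark the largest on the protein structure. A surface cluster indicates the likely site, although some residues may respond indirectly. For peaks in fast exchange, I will fit a shared dissociation constant with the usual one-site model, allowing for ligand depletion. If the curves show no approach to saturation, I will give only a lower bound on that constant. Both results will be reported for the N-oxide.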